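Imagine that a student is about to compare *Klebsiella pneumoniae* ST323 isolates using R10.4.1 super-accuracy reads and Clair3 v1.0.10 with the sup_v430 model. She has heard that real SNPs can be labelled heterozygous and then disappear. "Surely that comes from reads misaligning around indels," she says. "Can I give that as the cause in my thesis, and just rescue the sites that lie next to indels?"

She can state the loss, but she cannot state that cause. In this system, SNPs that are present in the reads receive a heterozygous label, and `--haploid_precise` then strips them out with no message. Illumina, nanopore assemblies and PACU all see those variants. The reason for the label remains open. Her indel idea is plausible, but read quality may play a part, or the reads may carry a mixed signal.

Notice what that means for her shortcut. If she searches only beside indels, she will miss any SNP lost elsewhere. She should choose sites by the evidence in the reads, whatever the mechanism.

So what does she do? She maps at around 100-fold depth and keeps uniquely mapped repeats. She begins with `--haploid_precise --no_phasing_for_fa`, easing the usual quality of 30 and frequency of 0.9 to fit her callers, perhaps to a frequency of 0.66. Then, on a handful of alignments, she also runs Clair3 without the haploid option and runs PACU. Sites that PACU accepts and Clair3 calls heterozygous form her shortlist, and she examines their depth, mapping quality and bases on each strand.

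If good SNPs are going missing, her first attempt at repair should be to gather candidates from both programs and all isolates, and count the bases afresh in every isolate. Why both programs? Because Clair3 cannot nominate a site that it has dropped from every carrier. A variant goes back in if it dominates both strands, with normal depth and unique mapping. An ambiguous one gets an N or independent sequencing.

She also validates mapping and assembly against Illumina and checks borderline clusters in polished assemblies, since either approach can be the weaker one.

My advice to her is to report the loss as fact, mention misalignment as one possibility, and search the entire genome.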